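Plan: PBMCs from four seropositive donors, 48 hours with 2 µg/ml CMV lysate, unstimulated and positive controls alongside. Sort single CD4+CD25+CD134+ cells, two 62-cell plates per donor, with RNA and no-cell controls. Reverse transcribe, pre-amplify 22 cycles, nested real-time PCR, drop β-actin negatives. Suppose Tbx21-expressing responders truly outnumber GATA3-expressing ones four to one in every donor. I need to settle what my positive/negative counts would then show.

Let's start with what a plate can do to our counts. A poor sort leaves empty wells, but we drop those as β-actin negatives. Weak amplification could lower the positive fraction, but we measure both genes in the same cells, so a general loss largely cancels in the ratio. To erase a fourfold difference, a plate would have to detect Tbx21 only a quarter as often as GATA3 among true expressers. That is unlikely with working RNA controls, and each donor's second plate gives us a check.

We could also miss low-copy transcripts unequally. That may shift the ratio, but these cells have been activated for 48 hours, which favours Tbx21 detection, and 22 cycles followed by nested PCR should reveal nearly any cDNA that is made. We have little reason to expect a bias large enough to hide the dominance.

So we should see Tbx21-positive cells outnumber GATA3-positive cells by roughly four to one, with both absolute fractions somewhat underestimated. For illustration, 100 usable cells might give us 40 and 10, counting double positives in both totals. With so few GATA3 cells, individual donors could range from roughly two to eight to one, while the pooled ratio should sit nearer four.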